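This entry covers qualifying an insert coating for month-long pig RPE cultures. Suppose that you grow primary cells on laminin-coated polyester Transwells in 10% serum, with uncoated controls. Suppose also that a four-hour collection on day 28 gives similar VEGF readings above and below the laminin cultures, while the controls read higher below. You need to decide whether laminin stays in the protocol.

The tempting first move is to abandon laminin, but this reading cannot justify that. Porcine RPE grown this way gives a roughly flat VEGF ratio on laminin, and a reversed one on poly-D-lysine, while the membrane protein bestrophin-1 (BEST1) is correctly basolateral on both.

1. Multiply each concentration by its chamber volume. Equal concentrations in 1 mL above and 1.5 mL below mean 1.5 times as much VEGF below.
2. Most importantly, stain 10 µm cryosections for BEST1 and image at 63×. Calculate (basolateral intensity/area) ÷ (apical intensity/area). A result above one indicates basolateral enrichment.
3. Report that index with VEGF, and consider transepithelial resistance and morphology when choosing the surface.
4. If secretion matters and the amounts remain flat, first try adding a 24-hour collection on the same coated and uncoated inserts, although this remedy is unproven.

If BEST1, resistance and morphology are sound, keep laminin. For the next batch, move from 10% to 5% serum after three days to raise resistance, and repeat the staining to learn whether localization holds.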